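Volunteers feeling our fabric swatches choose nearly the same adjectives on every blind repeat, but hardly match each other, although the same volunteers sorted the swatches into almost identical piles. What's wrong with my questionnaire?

Your questionnaire probably assumes that the adjectives mean the same thing to everyone. The blind repeats show that people are consistent, and the matching piles suggest they feel much the same differences. That leaves the wording: one person's "silky" may be another's "smooth," while "soft" can mean fuzzy, squashy or easy to bend. A second possibility is that several adjectives fit each swatch, and each person habitually reports only the ones they find most striking.

You can check with your existing data. For each volunteer, calculate how different every pair of swatches is in its adjective profile, then compare those distances between people and with the piles. If the distances agree although the words don't, the questionnaire is capturing shared perceptions under personal labels. To separate the two causes, hand a few volunteers a swatch and read them someone else's adjectives. Rejecting those words points to different meanings, whereas "yes, that too" points to selective reporting.

For the next round, spend about an hour with the group and their piles, agreeing on six to eight attributes, such as roughness, stiffness, thickness, fuzziness, stretch and slipperiness. Give each a definition, a handling method, and reference swatches for the low and high ends. Then have everyone rate every attribute from 0 to 10, which also removes selective reporting. Keep the references within reach, hide the test swatches from view, balance their order, and run two replicates. Replace swatches as handling changes them. If people still order the fabrics differently on an attribute, redefine or drop it.

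If training isn't practical, let people rate the swatches on their own words and combine the results with generalized Procrustes analysis, an approach called free-choice profiling. And if you only need to know which fabrics feel alike, multidimensional scaling of the piles will give you that without further testing.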